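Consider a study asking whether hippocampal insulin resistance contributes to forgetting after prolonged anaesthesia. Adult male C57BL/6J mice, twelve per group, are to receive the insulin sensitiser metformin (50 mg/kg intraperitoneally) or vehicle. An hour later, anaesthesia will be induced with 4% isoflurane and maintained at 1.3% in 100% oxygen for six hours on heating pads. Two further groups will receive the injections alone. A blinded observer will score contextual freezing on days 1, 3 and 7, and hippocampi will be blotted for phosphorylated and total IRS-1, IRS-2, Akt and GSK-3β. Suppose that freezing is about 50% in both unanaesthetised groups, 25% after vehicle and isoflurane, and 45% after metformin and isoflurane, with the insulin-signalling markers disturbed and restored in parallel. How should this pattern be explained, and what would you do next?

Insulin signals through IRS proteins to Akt, which phosphorylates and inhibits GSK-3β. When this pathway weakens, GSK-3β becomes more active and the synaptic plasticity underlying contextual memory suffers. Metformin improves insulin sensitivity, and contextual freezing reports how well a mouse retains a hippocampus-dependent association.

Here, anaesthesia halves freezing, and metformin recovers 20 of the 25 lost percentage points. The drug does nothing to freezing on its own, so general immobility or memory enhancement is a poor explanation.

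The pure oxygen deserves a thought, since only the anaesthetised mice receive it. However, six hours is well short of the day or more usually needed for overt oxygen injury in mice, and both anaesthetised groups breathe the same gas, so it cannot account for the difference between them.

The best explanation is that prolonged anaesthesia impairs memory and hippocampal insulin signalling, and metformin largely prevents both. This supports a contribution from insulin resistance, although parallel changes alone do not establish that one causes the other, because metformin also affects metabolism and inflammation throughout the body.

Next, I would challenge hippocampal slices from each group with insulin and measure Akt phosphorylation. Resistance should appear as a blunted response that metformin restores. I would then knock down hippocampal insulin receptors and repeat the experiment with matching unanaesthetised controls. If metformin protects through this pathway, its benefit should largely disappear.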